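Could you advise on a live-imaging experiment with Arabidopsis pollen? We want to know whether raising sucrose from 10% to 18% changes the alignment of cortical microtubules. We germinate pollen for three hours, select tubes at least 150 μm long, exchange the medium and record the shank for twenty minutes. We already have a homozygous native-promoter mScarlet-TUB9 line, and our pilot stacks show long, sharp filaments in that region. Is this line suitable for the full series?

Yes, use the line you have. Tagged tubulin becomes a problem when you need to see inside Arabidopsis pollen grains, where it stays largely diffuse. That work calls for a LAT52-driven MAP4 microtubule-binding domain marker. Your recordings begin in established tubes, where N-terminally tagged TUB9 labels microtubules, as your pilot stacks show. A new marker would cost months without supplying anything this question needs.

1. Record a baseline stack for each tube before exchanging the medium.
2. Include a mock exchange into 10% sucrose, since handling alone may disturb the tubes.
3. Keep exposure, z-spacing and the distance of the measured region from the tip constant.
4. Measure filament angles relative to the local tube axis, and record growth rate alongside them.
5. Repeat with pollen from separate plants on several days, treating each preparation as a replicate.

Labs have had mixed results with pollen markers, so compare your shank pattern once with anti-β-tubulin staining of wild-type tubes. Also confirm that the filaments disappear after about 15 minutes in 1.5 μM oryzalin, then run the series.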